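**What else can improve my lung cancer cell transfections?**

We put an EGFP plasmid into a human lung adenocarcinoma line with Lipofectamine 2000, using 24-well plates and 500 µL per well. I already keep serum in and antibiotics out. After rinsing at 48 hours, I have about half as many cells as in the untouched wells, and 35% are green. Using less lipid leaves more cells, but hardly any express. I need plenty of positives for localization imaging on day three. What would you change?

I would add a pan-caspase inhibitor before transfecting and leave it in. Your missing cells may well have undergone apoptosis and gone down the drain with the rinse. Your medium does nothing to inhibit caspases directly, and cutting the lipid sacrifices delivery. Blocking the death pathway can give you considerably more survivors and a higher percentage of green cells.

1. Make a 50 mM stock of Q-VD-OPh in DMSO. Z-VAD-FMK is an alternative inhibitor.
2. Dose the complete medium to 100 µM, 20 minutes ahead of the complexes. Stock volume is final concentration × well volume ÷ stock concentration, so your wells each need 1 µL, which gives 0.2% DMSO.
3. Pipette your usual complexes on top without removing anything.
4. Maintain the inhibitor for 48 hours. If you refeed during that time, put it in the new medium as well.
5. At 48 hours, wash twice and switch to normal medium until imaging. The benefit can persist for a couple of days after removal.

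This has only been established in a narrow range of cancer cells, so verify it in yours. Set up three wells per condition, including DMSO-matched transfections and untransfected controls. Try 10 and 30 µM too, because 100 µM is not a proven optimum, and settle on the smallest dose that works fully.

When checking, save the medium and rinses and pool them with the trypsinized cells. Measure dye exclusion and EGFP, then multiply the total count by the viable fraction and by the green fraction of viable cells. That is the number to maximize. A blot showing less cleaved PARP confirms that apoptosis was blocked.

Expect little help if the death is caspase-independent. Skip this approach if you are studying something caspases control, and be careful with signaling conclusions, since surviving cells can still be stressed.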